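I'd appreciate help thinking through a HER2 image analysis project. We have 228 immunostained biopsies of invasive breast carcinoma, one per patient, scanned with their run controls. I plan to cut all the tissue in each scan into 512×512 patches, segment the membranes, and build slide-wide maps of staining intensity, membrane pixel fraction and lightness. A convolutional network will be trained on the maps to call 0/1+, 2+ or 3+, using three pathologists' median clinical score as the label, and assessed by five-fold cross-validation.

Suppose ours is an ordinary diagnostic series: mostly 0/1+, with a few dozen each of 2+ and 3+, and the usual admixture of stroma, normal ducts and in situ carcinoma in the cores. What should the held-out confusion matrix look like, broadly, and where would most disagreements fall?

Clinical HER2 scores describe invasive tumor only, whereas these maps include all tissue. Stroma and normal ducts are largely unstained, so they mainly dilute the signal, and spatial maps still preserve stained tumor regions. In situ carcinoma matters more, because strong staining beside a negative invasive component could prompt an overcall. However, the two components usually agree, so this should affect a handful of cases at most.

Run controls also deserve a check. If they share the slide, they will enter the maps and should be cropped out. Even if retained, they appear in every class and carry little label information, so they are more likely to add noise than to reshape the results.

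The held-out matrix should therefore be dominated by its diagonal, with the largest count in correctly called 0/1+ cases and good recognition of 3+. The 2+ class should have the lowest recall, since it has few training examples and borders both other classes on a continuum that pathologists also find difficult. Most disagreements should fall between 0/1+ and 2+, with fewer between 2+ and 3+. Confusion between 0/1+ and 3+ should be rare, and such cases merit review for discordant in situ staining, scant invasive tumor or included control tissue.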